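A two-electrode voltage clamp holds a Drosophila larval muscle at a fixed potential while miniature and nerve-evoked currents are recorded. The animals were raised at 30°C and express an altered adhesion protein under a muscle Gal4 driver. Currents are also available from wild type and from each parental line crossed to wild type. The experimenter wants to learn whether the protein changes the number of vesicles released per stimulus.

Most people would first look for a quantal content that differs from every control. To see why this fails, write mean evoked current as I = aN, where a is mean miniature current. Each junction's quantal content is then N = I/a.

Set wild-type a and N to 1. Suppose the driver alone reduces a to d. Compensation preserves I, so N becomes 1/d. If d is two thirds, N is 1.5. A protein that abolishes compensation returns N to 1, exactly the driverless value, although I has fallen by a third.

The driver's contribution cancels only when we divide by driver-only values, so define m = a/a(driver) and q = N/N(driver). Preserved current requires mq = 1. Our hypothetical protein gives m = 1 and q = 2/3, revealing lost compensation or lower baseline release.

Measure d yourself, since the rough value comes from limited voltage recordings. The derivation also assumes that compensation remains possible, which heat can undermine. Repeat at 25°C, verify expression, and confirm that a comparable receptor impairment is compensated.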